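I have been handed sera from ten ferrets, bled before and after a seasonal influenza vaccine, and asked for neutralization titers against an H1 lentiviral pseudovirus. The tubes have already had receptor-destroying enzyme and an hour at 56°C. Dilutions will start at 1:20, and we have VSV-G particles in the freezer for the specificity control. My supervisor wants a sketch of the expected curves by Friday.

I shouldn't sketch VSV-G as a flat line. Ferret serum can neutralize it nonspecifically despite both treatments, so it may dip at low dilutions and make good sera look bad. I'll start with RdPro, a modified RD114 envelope, although either would suit mice. The evidence is thin, so I'll first run both against several pre- and post-vaccine bleeds over the whole dilution range. I'll keep a control whose background-subtracted signal stays near 100% of no-serum wells, within their scatter and without a dose trend. Then I'll draw the curves.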